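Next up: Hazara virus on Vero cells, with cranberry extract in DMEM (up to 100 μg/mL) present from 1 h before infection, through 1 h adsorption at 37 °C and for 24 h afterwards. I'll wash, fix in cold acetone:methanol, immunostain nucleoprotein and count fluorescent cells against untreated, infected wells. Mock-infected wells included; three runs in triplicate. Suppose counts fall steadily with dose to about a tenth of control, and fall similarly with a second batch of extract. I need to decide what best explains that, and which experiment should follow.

The extract is present before, during and after infection, so the counts combine effects on the particle, attachment, entry and nucleoprotein production. That limits what I can say about mechanism, but still allows a conclusion about activity.

Could I simply be losing cells? To explain a tenfold fall that way, most of the monolayer would have to disappear, which would be obvious under the microscope. Subtler toxicity could contribute, so I'll counterstain nuclei and check viability in uninfected wells given the same 26 h exposure. With healthy monolayers, the best explanation is dose-dependent inhibition of Hazara virus infection, reaching about 90%. Agreement between batches makes a quirk of one preparation unlikely.

The next experiment should be time of addition. Using one strongly inhibitory, non-toxic dose, I'll expose cells only before infection, only during adsorption, or only afterwards, washing between stages. Continuous treatment will be the reference, and each arm will have a matched untreated control. Alongside these, I'll preincubate virus with extract and dilute it to an inactive concentration before infection.

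Protection by pretreatment alone would point to the cell, inhibition during adsorption to attachment or entry, and inhibition after adsorption to a later step. Loss of infectivity that survives dilution would point to the particle itself. Cranberry polyphenols bind proteins readily, so an early block is my leading guess, and this comparison will test it.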